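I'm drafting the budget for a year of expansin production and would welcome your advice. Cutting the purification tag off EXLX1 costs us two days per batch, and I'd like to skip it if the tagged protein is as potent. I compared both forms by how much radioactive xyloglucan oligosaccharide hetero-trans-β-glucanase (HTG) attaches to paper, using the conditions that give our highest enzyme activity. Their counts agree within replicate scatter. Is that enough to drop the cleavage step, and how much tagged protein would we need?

Not yet, because agreement means little unless the assay responds to expansin. HTG works best at pH 5.5, just where expansin adds almost nothing, so a large difference in potency could be hidden.

First, find the responsive condition. Run fresh, cleaved protein and buffer controls at pH 4.5, 5.5, 6 and 6.8. Correct both with inactive-HTG blanks and divide the expansin counts by the control counts. Select the pH where this ratio is consistently greatest and the signal is comfortably above background. That will probably be 4.5, with 6 and 6.8 giving a middling effect. The pattern has little independent support, so repeat the scan with the tagged form.

Next, prepare triplicate 20 mg pieces of alkali-treated, washed filter paper. Each receives 20 µl of phosphate-buffered saline holding either cleaved protein, in a series from zero to 800 ng, or tagged protein at 400 or 800 ng. Start the reactions with 10 µl of HTG in 0.45 M sodium succinate with 0.1% bovine serum albumin and 1 kBq of tritiated oligosaccharide. Preset the succinate so that a larger mock mixture, including the saline, reaches your chosen pH. The albumin is essential, since it appears to stop HTG being trapped on cellulose, a benefit any protein might otherwise supply. Expansin's own effect survives a large excess of it.

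Leave the sealed reactions at 22°C for 24 hours, checking that incorporation stays linear, then quench with 30% formic acid. Strip unattached label using 6 M NaOH, first for 12 hours at 20°C and then for an hour at 100°C, with resistant vessels and a face shield. Rinse overnight in running water and scintillation-count.

Trust the boost only if it is dose-dependent, tolerates additional albumin and is absent with soluble xyloglucan in place of paper. Tubes lacking HTG should read as background.

Finally, interpolate on the cleaved-protein curve, which may bend. Relative potency is the matching cleaved dose divided by the tagged dose, both in moles. Divide your annual requirement by that potency and weigh any extra protein against the days saved.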